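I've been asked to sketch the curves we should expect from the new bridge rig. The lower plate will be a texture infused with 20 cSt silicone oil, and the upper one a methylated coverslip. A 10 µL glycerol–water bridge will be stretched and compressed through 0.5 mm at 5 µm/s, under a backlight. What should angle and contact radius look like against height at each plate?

My first impulse is to draw each plate's usual behavior. But only one of them is built to retain a lubricant, and there is a liquid path between them. A lubricant that strays onto a plain surface may wet it incompletely, and then probably sits as a ridge that catches the contact line. Also, when two contact lines share one imposed motion, the freer one takes most of it.

So oil can climb my bridge to the coverslip, while the lower end remains free to slide. A flat line for a lubricated coverslip would be wrong, and so would two plateaus at the dry angles. Both sketches would understate the range, and might send us hunting for a fault in a working rig.

I should predict that the oil roughly doubles the coverslip's range, to about 30° from 14°. The sizes are particular to these materials. Its angle should fall steadily from about 95° toward 65°, though that lower figure is only implied, and climb back along an elongated loop without plateaus. Its radius should change by less than 0.1 mm. Below, I'll draw a steady 98–100° and a radius change of about 0.5 mm. To check, I'll track the two ends separately, dye the oil to confirm its arrival, and cycle a sessile drop on a coverslip before and after oil reaches it.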